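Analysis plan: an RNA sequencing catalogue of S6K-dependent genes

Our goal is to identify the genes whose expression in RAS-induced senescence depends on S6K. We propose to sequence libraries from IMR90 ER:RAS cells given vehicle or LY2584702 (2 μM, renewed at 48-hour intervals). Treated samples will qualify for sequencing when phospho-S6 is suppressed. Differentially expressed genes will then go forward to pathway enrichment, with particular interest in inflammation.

A catalogue drawn straight from this contrast could wrongly class IL1A and IL1B as independent of S6K. Depleting the kinases lowers both in these cells, but the inhibitor moves them only marginally, even with phospho-S6 suppressed. We cannot say in advance how many other genes behave this way.

Before making libraries, we will run a synchronized qPCR pilot comprising vehicle, inhibitor, scrambled siRNA, S6K1 plus S6K2 siRNA, and 25 nM Torin1. IL1A, IL1B and phospho-S6 will be sampled together. The inhibitor must suppress phospho-S6, or dosing will be revised. Double knockdown and Torin1 must lower the cytokines, or those controls will be fixed first. Torin1 acts on mTOR, so it will not be used to define S6K dependence.

If the inhibitor and knockdown both clearly lower the transcripts, the inhibitor's measured effect will guide replication. If only knockdown does, as we expect, the catalogue will be built from double knockdown versus scrambled siRNA, and no gene will be excluded for failing to respond to the drug.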